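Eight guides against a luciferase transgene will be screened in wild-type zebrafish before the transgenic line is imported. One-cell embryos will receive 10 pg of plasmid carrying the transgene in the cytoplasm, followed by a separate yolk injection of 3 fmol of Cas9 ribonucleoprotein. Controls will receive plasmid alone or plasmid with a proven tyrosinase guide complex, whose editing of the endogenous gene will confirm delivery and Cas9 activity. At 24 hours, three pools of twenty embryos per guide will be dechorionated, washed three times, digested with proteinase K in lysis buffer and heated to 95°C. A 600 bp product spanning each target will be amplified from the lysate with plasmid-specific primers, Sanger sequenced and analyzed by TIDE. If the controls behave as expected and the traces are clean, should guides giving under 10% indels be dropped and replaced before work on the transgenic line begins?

The tyrosinase control will tell me that Cas9 injected into the yolk reaches nuclei and edits chromosomes. Dechorionation and washing should remove most plasmid left outside the embryo, and clean traces make a failure of TIDE unlikely. But does a low indel fraction in the plasmid inside the embryo mean that a guide would edit a chromosome poorly?

Taking the plasmid to be about 6 kb, I calculate that 10 pg is roughly 1.5 million copies, against two copies of tyrosinase in the starting genome. Three femtomoles of Cas9 complex is nearly two billion molecules, so a simple shortage of enzyme does not worry me much. The difference lies in what happens to the targets. Injected plasmid is distributed unevenly, and much of it may remain outside nuclei. An indel requires a molecule to be reached, cut and then rejoined imperfectly. Early embryos can join DNA ends, but I have no assurance that they process this mass of plasmid as they do their chromosomes.

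The PCR then selects what I see. A plasmid that was cut and left open, or degraded, gives no product across the target, while every untouched copy amplifies as wild type. Nothing in the crude lysate separates nuclear plasmid from the rest. If only a tenth of the amplifiable copies had been available for cutting and repair, a guide that edited 80% of those would score 8%. Three pools could agree closely, with beautiful traces and successful tyrosinase editing, because none of those checks measures that fraction. I could discard excellent guides and find that their replacements scored just as badly.

I do not know how large the dilution would be, but I am confident that this design cannot support a 10% cutoff. A high score would be encouraging, whereas a low one would be uninterpretable. I would not drop or replace any guide on this evidence. I would keep all eight and choose among them by measuring indels at the integrated transgene in the first embryos from the imported line.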